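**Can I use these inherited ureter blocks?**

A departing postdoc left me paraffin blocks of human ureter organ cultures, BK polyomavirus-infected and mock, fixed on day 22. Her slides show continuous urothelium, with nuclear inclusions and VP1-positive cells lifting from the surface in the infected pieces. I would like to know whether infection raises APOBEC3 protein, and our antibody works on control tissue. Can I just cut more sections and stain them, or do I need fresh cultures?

**Best answer**

People usually stain whichever blocks are virus-positive, which can fail because intact urothelium makes viral proteins well before detectable APOBEC3. Tissue fixed within the first two weeks, before infected cells are being expelled in numbers, can look unresponsive.

Yours was fixed on day 22 and already shows inclusions and extrusion, so that concern does not apply. Use the blocks you have. Co-stain several levels for APOBEC3 and VP1, include your positive control, and compare with the mocks, counting the virus-negative cells around each focus as well as the infected ones.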